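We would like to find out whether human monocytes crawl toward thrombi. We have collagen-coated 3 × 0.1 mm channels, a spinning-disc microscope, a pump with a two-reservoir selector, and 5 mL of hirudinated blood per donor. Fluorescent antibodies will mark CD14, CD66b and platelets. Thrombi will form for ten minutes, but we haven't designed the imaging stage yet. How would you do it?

Mistaking neutrophils for monocytes is the obvious risk, and your CD66b label takes care of it.

The more consequential choice is what passes over the target while you watch. A structure can attract cells because of what it is doing, and that activity may depend on a steady delivery of raw material. Simplify its surroundings, and you may be left filming something that no longer signals.

For a thrombus, the raw material is platelets, whose arrival probably keeps attractants streaming downstream. Turning your selector to buffer would give cleaner pictures, but might persuade you that monocytes ignore thrombi when you had removed their cue.

Neutrophils show why this matters. They crawl upstream while whole blood feeds the thrombi, and become slower and undirected if it is washed out or halted. Whether monocytes do so is an open question, so begin where neutrophils are known to respond. Put the labels straight into the blood, and run it at 100 s⁻¹, which is 30 µL/min for you. Load 0.9 mL plus dead volume, and record from minute ten to minute thirty without touching the selector, updating thrombus outlines as you analyse. Use upstream crawling by the CD66b-positive cells as your positive control. Then run a separate washout channel, in which any monocyte bias should disappear if it has the same dependence.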